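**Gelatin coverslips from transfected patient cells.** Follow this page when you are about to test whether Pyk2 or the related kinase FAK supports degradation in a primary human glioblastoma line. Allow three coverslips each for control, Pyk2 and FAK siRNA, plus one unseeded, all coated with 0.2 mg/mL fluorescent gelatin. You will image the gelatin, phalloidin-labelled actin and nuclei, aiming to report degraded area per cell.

1. View raw gelatin with actin for every treatment. Pyk2 siRNA causes tearing in some primary human glioblastoma lines, although FAK siRNA does not appear to. Tears count as digestion under a threshold and could hide inhibition.
2. Look for sharp gaps against bright, rumpled gelatin, since digestion rarely leaves bright edges. Without tears or folds, threshold normally.
3. Recoat if the unseeded coverslip is torn, because the film itself is faulty.
4. Otherwise, score a few fields per treatment before and after blinded masking of tears and folds. Use one threshold and divide by nuclei within the scored regions. Record torn area and the fraction of cells masked, since this unproven correction may drop the most affected cells.
5. If conclusions match, keep the unmasked score and note the tears. If not, report both and repeat with the metalloprotease inhibitor GM6001. When it suppresses control digestion, exclude lasting gaps as mechanical. Vanished gaps remain ambiguous.
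6. For heavy or ambiguous damage, try briefer incubation or extra crosslinking across treatments. Reinspect, and confirm that stimulated controls still digest.
7. Mark any unresolved treatment unquantifiable, and make no degradation claim for it.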